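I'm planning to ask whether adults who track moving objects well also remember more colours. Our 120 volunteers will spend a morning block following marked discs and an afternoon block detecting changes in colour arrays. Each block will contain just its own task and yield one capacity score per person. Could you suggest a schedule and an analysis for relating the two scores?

Trial arrangement becomes a concern when people track while holding colours in mind, since tracking inserted into a memory delay often shows no cost and can be mistaken for an independent ability. Your volunteers do one task in the morning and the other in the afternoon, and you are measuring no dual-task cost.

Keep that schedule. Give everyone the same instructions and practice, calculate the two capacity scores, and plot one against the other. Report their correlation with a confidence interval as your estimate of how closely the abilities go together.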